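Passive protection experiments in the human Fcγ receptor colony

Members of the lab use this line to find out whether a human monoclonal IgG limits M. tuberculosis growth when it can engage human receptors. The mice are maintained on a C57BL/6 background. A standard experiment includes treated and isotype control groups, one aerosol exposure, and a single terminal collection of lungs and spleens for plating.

Collect tissues about three weeks after infection, and give a second antibody dose midway.

1. Enter day 21 on the calendar, even when adapting a wild-type protocol that says day 14. This line's untreated lung burden can lag at two weeks and recover by four, so an early collection may make a useful antibody look inactive.

2. Administer 50 μg intraperitoneally on days −1 and 10. The repeat keeps antibody available during the added week.

3. Allow roughly 16 × (SD/difference)² mice per group for 80% power. Work in log10 CFU with this line's own SD, because wild-type variability may differ.

4. Measure anti-human IgG before dosing and at collection. Expect little change, as that response usually needs four to five weeks.

5. Base conclusions on lungs. Spleens can still be culture-negative, so handle undetectable counts as left-censored, for instance with a Tobit model.

6. Before accepting a negative result, confirm that controls were high enough to show the expected drop. Support for this schedule is limited, and low controls warrant a local time course alongside wild-type mice.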